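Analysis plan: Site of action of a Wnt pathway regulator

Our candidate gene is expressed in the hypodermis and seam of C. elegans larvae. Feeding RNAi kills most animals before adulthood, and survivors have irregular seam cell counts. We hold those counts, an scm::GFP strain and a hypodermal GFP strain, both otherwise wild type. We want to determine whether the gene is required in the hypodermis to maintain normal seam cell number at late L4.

A hasty analysis would treat any hypodermal RNAi as a knockdown of both tissues, predicting near-complete seam silencing where none may be visible. Even with systemic RNAi intact, a GFP hairpin expressed from a dpy-7 promoter, apparently dpy-7syn1, can strongly deplete hypodermal signal and leave scm::GFP undiminished. We will therefore retain our backgrounds, with local knockdown as the working expectation.

Drivers. We will use dpy-7syn1, whose two altered GATA sites restrict expression to the hypodermis. The native promoter's weak activity in dividing seam cells poses an untested risk of direct knockdown. The comparison driver will be the seam-specific first intron of srf-3 joined to minimal pes-10.

Assembly. Each promoter will precede an outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR. The fragment will span a few hundred base pairs of exon without BpiI or Esp3I sites. One vector entry site for each enzyme, with non-palindromic overhangs, will allow insertion in both orientations in one Golden Gate reaction.

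Validation. Each driver will first express a GFP hairpin against both reporters, with carriers identified by a red co-marker. Exposures will be fixed per tissue on non-carrier siblings, because longer ones may saturate the spared tissue. Since silencing varies, we will classify every animal's signal as absent, reduced or unchanged, anticipating complete target loss in only about half.

Primary comparison. We will then target the candidate and compare late L4 seam counts between carriers and non-carriers, confirming that any change occurs without whole-animal defects.

Limits. Seam sparing rests on slight, qualitative evidence that permits modest knockdown, and seam hairpin confinement is supported only indirectly. Because findings on spread vary between laboratories, anyone changing promoter, array dose or stage must repeat validation. Dimming in the neighboring tissue will trigger a sid-1 mutant retest, with restored signal read as transport and persistent silencing as probable leakage.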